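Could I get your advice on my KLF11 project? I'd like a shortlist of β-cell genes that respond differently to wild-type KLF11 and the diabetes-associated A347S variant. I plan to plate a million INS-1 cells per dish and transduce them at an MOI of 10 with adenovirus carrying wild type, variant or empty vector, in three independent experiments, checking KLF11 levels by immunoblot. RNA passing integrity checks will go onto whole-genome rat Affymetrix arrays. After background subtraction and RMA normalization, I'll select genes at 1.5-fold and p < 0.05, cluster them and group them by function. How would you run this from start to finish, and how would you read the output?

The arrays report transcript abundance, so they will register KLF11's direct effects, downstream responses and the response to adenovirus alike. Your empty vector covers the last of these, and shared viral effects largely cancel between wild type and variant.

Unequal KLF11 dose could mimic a variant effect. A twofold mismatch could plausibly move targets past your cutoff, but your immunoblot would show that, and a 10–20% mismatch is unlikely to. A dose effect would also tend to scale most targets together, whereas altered cofactor binding should affect a subset.

I'd also consider what you would see if A347S changed nothing. Some genes would pass the threshold for one construct and narrowly miss it for the other, creating apparently specific lists. Testing variant directly against wild type avoids that. Among roughly 30,000 probe sets, about 1,500 could reach p < 0.05 by chance, but your fold filter should remove most of them, which is reasonable for a shortlist.

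Your plan should deliver those candidates. Titre the viruses together, confirm comparable transduction, and run all three conditions side by side in each experiment. Harvest at one fixed time, around 24–48 hours, while the cells remain healthy, taking matched protein and RNA. Process the nine arrays together with RMA, which includes the background correction, inspect array quality, and drop unexpressed probe sets. Fit a moderated linear model with experiment as a block, then apply your cutoffs to variant versus wild type, reporting false discovery rates alongside.

Use each construct's comparison with empty vector to classify hits as lost, weakened, enhanced or newly acquired regulation. Cluster them and test functional enrichment against genes expressed in INS-1. I'd expect many shared responses and a smaller differential set, whose best members you should confirm by qPCR at matched, lower expression. Calling any of them direct targets will require ChIP or promoter assays.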